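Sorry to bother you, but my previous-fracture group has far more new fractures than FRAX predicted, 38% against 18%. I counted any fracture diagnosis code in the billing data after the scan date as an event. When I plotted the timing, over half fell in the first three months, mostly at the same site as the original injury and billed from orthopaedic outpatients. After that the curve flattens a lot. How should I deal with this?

Most of that excess is very likely follow-up care for the original fracture being counted as a new event, since orthopaedic visits keep carrying the fracture code. I would tighten the event definition and rerun it.

1. Pull a sample of 30 to 50 early events and check the charts or radiology reports. This is the quickest way to separate follow-up visits from true refractures.

2. Apply a washout, ignoring same-site codes within six months of the previous fracture, including fractures before the scan. Try three and twelve months as sensitivity analyses, and group neighbouring sites because coding drifts between visits.

3. Require evidence of an acute injury. Typical definitions use a hospital admission for hip fracture, and a hospital record or two physician claims within about three months for other sites, ideally with a casting or fixation code for the forearm. Exclude aftercare, nonunion and hardware removal. Old vertebral fractures are often recoded for years, so look for new imaging evidence.

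4. Match the outcome to FRAX. Its major fracture probability covers only the first hip, clinical spine, forearm or humerus fracture, so counting any fracture also inflates your figure. Exclude high-trauma injuries too.

5. Compare ten-year cumulative incidence, with death as a competing risk, because Kaplan-Meier will overestimate it.

Apply the same rules to every group, and keep people in follow-up after discarding a false event, as they may have a real one later. I would not simply drop the first three months, because risk really is highest soon after a fracture. If you cannot get charts or procedure codes, counting only fractures at a different site gives a conservative check.

Removing half the events would bring you to roughly 19%, though later true fractures and the site restriction will move that. A modest remaining excess could be real, since standard FRAX ignores the recency, number and site of previous fractures. If one remains, check recent, multiple and clinical vertebral fractures separately, as the last two can leave risk above prediction even years later.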